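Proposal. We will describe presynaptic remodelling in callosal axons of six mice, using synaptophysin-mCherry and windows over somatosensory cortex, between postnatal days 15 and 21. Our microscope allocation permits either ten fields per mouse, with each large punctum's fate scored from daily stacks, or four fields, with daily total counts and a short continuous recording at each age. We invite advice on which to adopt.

Review. The first design infers an event whenever two widely spaced observations disagree, without establishing how much they disagree when nothing is created or destroyed. Background variation then enters the results as discovery, and more sampling only collects more of it. In crystallographic drug screens, for instance, binding is inferred wherever one crystal differs from the rest, and mobile protein loops can generate more hits than the compounds do.

Here the restless background is the puncta themselves. One that shifts overnight is entered as both a death and a birth, so ten fields would give a more precise overestimate of turnover. The bias is probably worst in the youngest animals, whose puncta travel most, and could pass for maturation.

I recommend the second design. Developing puncta change position, split and fuse within minutes, and large ones are also mobile, so selecting them does not secure their identities across a day. Express the daily counts as net density change, plotting fields separately and noting that balanced gain and loss would be invisible. Confine tracking to the recordings, with stacks 30 seconds apart for up to 30 minutes, and give splitting and merging separately, per hundred puncta per minute.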